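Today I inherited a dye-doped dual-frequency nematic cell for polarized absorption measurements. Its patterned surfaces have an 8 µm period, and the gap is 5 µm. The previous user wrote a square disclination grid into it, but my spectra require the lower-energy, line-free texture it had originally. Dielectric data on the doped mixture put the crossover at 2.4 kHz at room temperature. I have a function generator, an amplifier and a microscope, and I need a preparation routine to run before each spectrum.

My first thought is to stand the director up with a low frequency. But an energy barrier separates the two textures, and an upright bulk can retain the network's structure. Pieces of grid could reappear while I collect a spectrum, even if I use more voltage.

I need to disrupt the lines first. Near the crossover the director fluctuates strongly, which breaks them up. I will start at 8 Vrms and sweep from 7 kHz to 1 kHz at constant amplitude over tens of seconds. That range allows for some warming, which raises the crossover. If lines survive, I will slow down or add a little voltage. Then I will hold at 1 kHz until the cell is mostly vertical and clear of lines, and switch off.

Support for this is qualitative, and my doped mixture may need different settings. I will therefore cycle it several times, inspecting after relaxation at zero field, with the polarizers removed as well. A few domain boundaries are acceptable, but any periodic patch means repeating the reset.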